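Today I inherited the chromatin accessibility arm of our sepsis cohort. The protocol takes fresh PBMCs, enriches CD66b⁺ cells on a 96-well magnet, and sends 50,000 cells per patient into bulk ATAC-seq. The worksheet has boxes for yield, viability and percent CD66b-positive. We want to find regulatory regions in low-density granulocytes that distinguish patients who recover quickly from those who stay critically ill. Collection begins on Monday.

Above all, I must add CD14 to the check on every enriched sample while the cells are still intact. With septic blood, the magnet may hold monocytic cells that are CD66b-low, CD14⁺ and CD15⁻ as well as the CD66b-high granulocytes I want. The worksheet would score both as pure. If one outcome group carried more monocytic cells, their open enhancers would look like granulocyte remodeling.

I will view the two markers together on living single cells, before and after enrichment, leaving room for monocytes on scatter. Fluorescence-minus-one controls will give me the positive thresholds, and the clusters themselves will show where low ends and high begins. I cannot lean on CD15 alone, since its separation can blur in these patients.

Because our question concerns granulocytes, I will book the sorter and collect CD66b-high CD14⁻ cells for transposition. Anything processed unsorted gets reported as a CD66b⁺ PBMC fraction with its two percentages. Little is known about how much this varies among kits or patients, so I will not borrow a correction factor.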